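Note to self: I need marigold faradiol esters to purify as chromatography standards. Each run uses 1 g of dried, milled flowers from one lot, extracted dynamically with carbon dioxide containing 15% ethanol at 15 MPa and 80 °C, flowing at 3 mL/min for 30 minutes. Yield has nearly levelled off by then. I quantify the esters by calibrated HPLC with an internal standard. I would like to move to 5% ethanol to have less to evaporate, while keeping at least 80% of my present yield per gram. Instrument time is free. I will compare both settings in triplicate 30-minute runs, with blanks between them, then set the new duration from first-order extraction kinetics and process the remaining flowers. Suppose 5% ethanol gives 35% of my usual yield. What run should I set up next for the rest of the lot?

What I have to evaporate is the ethanol fraction multiplied by flow and time. Taking the percentages as fractions of the pumped volume, my present run collects 13.5 mL. At 5%, I collect 0.15 mL per minute, so the saving disappears at 90 minutes, however free the instrument is.

If my usual yield is close to everything extractable, recovering 35% in 30 minutes gives a first-order rate constant of about 0.014 per minute. Reaching 80% then takes about 112 minutes and nearly 17 mL of ethanol. I would evaporate more to obtain less. Could the 35% be misleading? Triplicates from one lot, an internal standard and intervening blanks leave little room for sampling error or carryover, and I would need about 42% just to break even.

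The kinetic model is less secure. Ethanol increases the fluid's density and solvent strength, which matters for such heavy esters because carbon dioxide alone is fairly thin at 15 MPa and 80 °C. It can also swell plant tissue and displace compounds from its surfaces. With less ethanol, some esters might remain inaccessible, making 112 minutes optimistic, though results differ between labs on whether a weaker solvent lowers the final yield. Alternatively, extraction could be limited purely by solubility and proceed at a constant rate. Even that favourable case needs 69 minutes and about 10 mL.

How does that compare with stopping the present method earlier? Its yield has nearly levelled off by 30 minutes, so the last portion of ethanol carries little product. If it is 90 to 95% complete by then, first-order kinetics puts a 20-minute run at roughly 87 to 91% of my present yield, using only 9 mL. That estimate depends on a curve shape I have assumed, but the margin makes me fairly confident of clearing 80%.

I will keep 15% ethanol and run for 20 minutes at the same pressure, temperature and flow. On the first gram, I will collect minutes 20 to 30 separately and confirm that the main fraction holds at least 80% of the combined esters before processing the rest.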